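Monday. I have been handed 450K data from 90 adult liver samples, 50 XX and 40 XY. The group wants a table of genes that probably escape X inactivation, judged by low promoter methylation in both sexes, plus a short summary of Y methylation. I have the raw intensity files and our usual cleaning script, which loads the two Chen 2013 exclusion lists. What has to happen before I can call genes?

Lists of polymorphic probes do not all reach the sex chromosomes. The Chen 2013 one has no X or Y entries, although its cross-reactive companion has both. Its array-wide rate would suggest that I was dropping over a thousand X probes when I was dropping none, and a variant under a promoter probe could then pass for a difference in inactivation.

So my first and biggest job is to join each candidate list to the manifest and count unique probes per chromosome. Zero on X means missing coverage. Zero to nine on Y is ordinary and may be correct.

Then I'll pick a recent list that does contain X probes, preferably one considering the last five bases and the extension site. At minor allele frequencies above 1%, I should lose about 150–180 of the 11,232. Definitions vary, so that isn't a count of the probes truly affected. If our donors come from underrepresented populations, I'll also inspect fluorescence intensities for genetic artifacts.

The cross-reactive list gets its own tally, which should be around 800–1,300 on X and 115–175 on Y.

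For the Y summary, I'll assess detection p-values and variability in the 40 XY livers only. The others measure background there, and pooling could cost me most of the Y probes. Bead counts and X detection can stay pooled, and autosomal filtering stays as it is.

Since I'm reading inactivation from promoters, I'll consider dropping repetitive elements and cancer-testis gene promoters, the latter being usually methylated whatever the inactivation state. Any hit in a retained repeat or the X-transposed region needs its alignment specificity checked.

Last, I'll tabulate losses by chromosome at each step and chase unexpected zeros or near-total losses. The gene table goes out with each list's reference version, frequency threshold and actual removals. Anything produced with the old script alone must be labeled as unfiltered for X polymorphisms.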